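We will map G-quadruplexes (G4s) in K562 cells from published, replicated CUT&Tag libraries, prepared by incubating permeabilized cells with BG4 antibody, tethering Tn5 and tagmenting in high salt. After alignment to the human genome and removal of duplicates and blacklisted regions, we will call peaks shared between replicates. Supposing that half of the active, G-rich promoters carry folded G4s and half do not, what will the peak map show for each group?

Let's start with what CUT&Tag was built on, chiefly abundant histone marks. There, antibody-tethered Tn5 greatly outweighs stray enzyme, and high salt suppresses most of its own attraction to exposed DNA. We are silently relying on a strong target signal that can be distinguished from accessibility.

Do we have that here? G4s are small, often transient targets, and they sit in nucleosome-depleted promoters, exactly where untargeted Tn5 cuts best. Salt reduces that cutting without abolishing it. To mislead us, the residue only has to rise above the very sparse genomic background, which is likely at active promoters. It also recurs at the same places, so replicate agreement preserves it, while deduplication and blacklisting leave it in. G-rich sequence under a peak cannot help us, because both groups have it.

So we should expect peaks at many promoters in both groups, including those without folded G4s. The folded group may be stronger on average, but peak presence will not recover the half-and-half split. To separate them, we need BG4 enrichment over IgG or no-antibody libraries with comparable unique fragment numbers, comparison with K562 ATAC-seq, and ideally confirmation by a method without Tn5.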